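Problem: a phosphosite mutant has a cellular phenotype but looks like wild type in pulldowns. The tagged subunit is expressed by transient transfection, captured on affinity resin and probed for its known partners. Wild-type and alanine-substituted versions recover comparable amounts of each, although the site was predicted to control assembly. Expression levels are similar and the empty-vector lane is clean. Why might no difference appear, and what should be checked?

My best bet is that the site is barely phosphorylated on the overexpressed wild type, so you are comparing two unphosphorylated proteins. Check this first by Phos-tag gel, with a phosphatase-treated control, or by mass spectrometry. If occupancy is low, stimulate the kinase and lyse with fresh phosphatase inhibitors. A phosphomimetic is useful too, although a negative result means little. If occupancy stays low, any change may be confined to the few kinase-bound complexes. Try pulling down the kinase, if it binds stably enough, and comparing partner-to-subunit ratios for wild type and mutant.

Overexpression can also mask an affinity difference, and endogenous subunit can bridge the mutant to partners if it oligomerizes. Express near native levels in depleted cells, and compare binding across washes of 150 to 500 mM salt.

If well-phosphorylated wild type still matches the mutant, the site probably controls something else. Examine localization, activity and turnover, and use proximity labeling to look for transient or unknown partners.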